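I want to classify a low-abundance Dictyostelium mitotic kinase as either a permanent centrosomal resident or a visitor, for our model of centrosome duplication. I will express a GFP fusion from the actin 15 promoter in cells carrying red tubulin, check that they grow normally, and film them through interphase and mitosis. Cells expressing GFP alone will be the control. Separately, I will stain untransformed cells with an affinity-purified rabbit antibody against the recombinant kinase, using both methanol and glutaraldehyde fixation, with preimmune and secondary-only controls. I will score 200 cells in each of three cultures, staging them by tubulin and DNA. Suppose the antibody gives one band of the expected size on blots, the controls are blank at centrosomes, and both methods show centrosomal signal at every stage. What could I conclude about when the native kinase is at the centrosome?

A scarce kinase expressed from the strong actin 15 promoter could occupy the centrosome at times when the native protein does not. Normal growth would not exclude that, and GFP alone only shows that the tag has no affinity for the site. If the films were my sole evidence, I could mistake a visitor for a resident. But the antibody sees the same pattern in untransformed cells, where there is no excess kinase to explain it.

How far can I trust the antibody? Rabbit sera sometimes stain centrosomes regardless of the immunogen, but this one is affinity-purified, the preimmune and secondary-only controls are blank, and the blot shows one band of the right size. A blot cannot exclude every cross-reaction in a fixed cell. What would one look like if it were there? An antibody that also bound a structural component of the centrosome would give a dot at every stage, under either fixation. That activity could arise during immunization and survive affinity purification, leaving both controls blank. The protein might be too scarce in a whole-cell extract to show on the blot, or might run at the same size as my kinase. None of my controls shows that the dot depends on the kinase.

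Constant signal is also what excess fusion protein could produce. The two errors would need no special coincidence to match, since each tends to make a visitor look permanent. I cannot tell whether either is occurring, but scoring more cells would not separate them from true residence.

I could report signal at every stage by both methods, but native timing would remain open. To settle it, I will knock mNeonGreen into the endogenous gene with no added promoter and film it against red tubulin, checking that growth and mitotic duration match the parent strain. Until then, the kinase stays unclassified in our duplication model.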